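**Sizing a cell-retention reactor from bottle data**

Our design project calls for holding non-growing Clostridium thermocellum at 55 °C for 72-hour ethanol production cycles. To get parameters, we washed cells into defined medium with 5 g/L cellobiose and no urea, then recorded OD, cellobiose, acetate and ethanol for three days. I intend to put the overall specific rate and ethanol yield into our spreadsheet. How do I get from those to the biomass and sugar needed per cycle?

Get new parameters before sizing anything. Without nitrogen, this organism tends to stop fermenting after about a day, leaving around half its cellobiose, possibly because some glycolytic enzymes need ammonium. Your average would understate what arrested cells can do and could lead you to oversize the reactor.

Repeat the bottles with urea present and sulfur limiting:

1. Remove sodium sulfate and use 0.01 g/L cysteine in place of 0.1 g/L. Retain that small amount, add no sulfide, and exclude oxygen carefully. Replace bulk magnesium or ammonium sulfate with chlorides, leaving trace metals and everything else alone.
2. Transfer anaerobically washed, growing cells at OD600 0.6 to 0.7. Run complete medium alongside to confirm normal growth, and sugar-free, low-sulfur medium to measure glycogen-derived products.
3. Sample closely until the OD levels off near 1.3 to 1.5, and start the clock there. Look for sulfur carryover if it climbs much higher, and provide more cellobiose if too little survives this phase.
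4. Add glucose and lactate to your analysis. Released glucose has not been fermented, and lactate will take a substantial share of the carbon.

For each interval after arrest, using molar concentrations, calculate:

- Fermented cellobiose F = cellobiose consumed − 0.5 × glucose released.
- Yield Y = ethanol formed / F.
- Specific rate q = ethanol formed / (biomass concentration × Δt).

The biomass required is your ethanol target divided by the sum of q × Δt across the cycle. The cellobiose required is the target divided by the whole-cycle yield, plus allowances for released glucose, leftover sugar and growing the cells.

Keep the intervals separate when choosing cycle length. Rates drop quickly at 55 °C and more gradually at 45 to 50 °C, so the last day may contribute little.

These parameters apply to sulfur-limited cells. The recipe is not an established optimum, so let your bottles show how long activity lasts before committing to 72 hours.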